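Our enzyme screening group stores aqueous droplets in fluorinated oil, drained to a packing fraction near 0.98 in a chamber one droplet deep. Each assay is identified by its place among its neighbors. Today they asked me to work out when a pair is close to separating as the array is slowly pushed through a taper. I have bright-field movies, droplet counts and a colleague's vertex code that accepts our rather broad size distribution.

My first impulse is to call a pair safe until the oil pockets at either end of its contact meet. That puts their centers 2.0√((1−φ)/ρ) apart, for packing fraction φ and number per area ρ. The warning could come too late, though. Even under gentle pushing, a contact may snap away with roughly a pocket's width of flat interface remaining. A surfactant that prevents sticking doesn't rule this out.

So I'll provisionally put the danger point at one pocket width of flat contact. Then I'll trace plenty of separations, logging flat length, pocket width and pocket spacing, and replace my guess with the length at which shortening suddenly accelerates. The guess is borrowed from a single emulsion system, so I need recordings at other camera and pump speeds to test it in ours. Each needs its own equatorial φ.

Can the code save me this work? A roughly doubled coefficient, 4.4, gives a scaled cutoff of 4.4√0.02 ≈ 0.6. Vertex models with mixed sizes become unreliable beyond about 0.3. At our packing, the answer has to come from the images.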